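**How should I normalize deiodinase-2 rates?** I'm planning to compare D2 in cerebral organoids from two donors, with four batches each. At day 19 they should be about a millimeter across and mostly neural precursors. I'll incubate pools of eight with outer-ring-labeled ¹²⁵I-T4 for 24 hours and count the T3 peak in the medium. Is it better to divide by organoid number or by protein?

**Best answer.** Look at your numerator first. It counts only product that is made, spared and exported, and a measurement with extra conditions attached loses every true event that doesn't meet them. Bacterial geneticists meet this when they detect gene duplications by an adjacent fluorescent marker: any duplication that excludes the marker is invisible.

Your invisible share is T3 that never reaches the medium. At this age that can be essentially all of it, possibly because precursors retain it. Both donors could look inactive with either denominator.

Measure D2 in sonicates and divide by protein. Include 10 nM unlabeled T3 to compete for deiodinase-3, which breaks down T3. Pilot 50–100 µg protein, 20 mM dithiothreitol and 1–2 nM T4 plus tracer for 1–3 hours at 37°C, with tissue-free blanks, and extract the whole reaction. Your rate is 2 × blank-subtracted fraction of counts in T3 × total pmol T4 ÷ (mg protein × hours), where the two corrects for label lost as iodide.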